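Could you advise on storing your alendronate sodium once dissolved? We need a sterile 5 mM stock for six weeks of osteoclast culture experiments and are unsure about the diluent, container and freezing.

Make the stock in water and freeze single-use aliquots at −20 °C, which should comfortably cover six weeks.

1. Dissolve 16.3 mg of the trihydrate (325.1 g/mol, but check your label) in cell culture grade water to 10 mL, warming gently if needed. Avoid diluents containing calcium or magnesium, which can precipitate it.
2. Sterilise through a 0.22 µm PES filter.
3. Dispense 100 to 200 µL portions into sterile polypropylene tubes, since metal ions from glass can complex bisphosphonates.
4. Thaw one for each feed, vortex, and check that it is clear before diluting into medium.

A 1:500 dilution gives 10 µM. On bone, dentine or calcium phosphate surfaces, keep feed volumes and timing consistent, because alendronate accumulates on the mineral.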